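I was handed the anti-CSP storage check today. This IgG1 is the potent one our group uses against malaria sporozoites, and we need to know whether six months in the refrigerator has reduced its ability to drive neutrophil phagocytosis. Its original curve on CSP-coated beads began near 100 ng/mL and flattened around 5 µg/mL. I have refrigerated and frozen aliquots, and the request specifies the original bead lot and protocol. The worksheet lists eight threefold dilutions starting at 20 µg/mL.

Do I need to lower these doses? I would if I were moving to live sporozoites, since a potent antibody can get them engulfed at a few ng/mL, where beads show nothing. But this job uses the original beads and protocol, so the old curve applies directly. The worksheet reaches about 9 ng/mL and covers both baseline and plateau. I will run it as written, with both aliquots on one donor's neutrophils and no-antibody controls, then compare midpoints and maximal uptake.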